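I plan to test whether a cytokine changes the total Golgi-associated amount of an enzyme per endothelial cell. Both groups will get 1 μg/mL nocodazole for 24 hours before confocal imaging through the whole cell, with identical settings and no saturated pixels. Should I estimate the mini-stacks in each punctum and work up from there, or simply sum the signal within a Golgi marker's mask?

Clipping of bright puncta is the obvious worry, but your unsaturated images dispose of it.

Your puncta might conceal joined units, much as one DNA clone can conceal two unrelated inserts. That misleads when an object's contents are credited to a single unit. About half of dispersed endothelial Golgi objects can be dimers, making per-object means 1.5 times the per-stack amount. Reports are mixed, so anyone wanting that amount should check, counting about one stack per 0.6 μm.

You want a total per cell, however, and two stacks contribute the same signal together or apart. Even a cytokine that changed pairing couldn't alter the sum that way. Subtract background, add up the masked signal in each cell, and compare the groups.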